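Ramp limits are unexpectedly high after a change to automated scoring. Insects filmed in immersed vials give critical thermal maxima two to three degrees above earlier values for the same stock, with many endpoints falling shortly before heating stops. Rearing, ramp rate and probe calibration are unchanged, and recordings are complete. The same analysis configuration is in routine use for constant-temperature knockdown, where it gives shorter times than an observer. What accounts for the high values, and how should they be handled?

Most likely, the noise threshold borrowed from the knockdown assay lets the software count image noise as movement after the insects have collapsed. Bubbles, condensation and shimmer can increase as a bath heats, and a single false detection can push the last movement towards the end of the ramp. Constant-temperature recordings probably have less of this interference, so missed small movements give early times instead. The direction of bias therefore needs establishing separately for each assay type. The high values should be withheld and the recordings rescored.

1. False movement is quickest to confirm by watching ten recordings at their assigned endpoints and analysing an insect-free region. Activity there, or a motionless insect at the endpoint, identifies it. The fix is tighter regions, a threshold above the noise measured across the whole ramp, and a requirement for movement across several frames.
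2. A changed endpoint is the next possibility. If the insects really are twitching, last movement is being compared with an earlier event such as loss of righting, and the original criterion needs applying.

Revised settings should be saved separately for ramps, validated against blind manual scores on 20 to 30 other insects, and applied to every ramp recording. If agreement remains poor, manual scoring recovers the data. Subtracting a fixed offset or dropping only late values would leave bias.

For future runs, degassed water reduces bubbles, and a vial containing a dead insect provides a running check on false detections.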